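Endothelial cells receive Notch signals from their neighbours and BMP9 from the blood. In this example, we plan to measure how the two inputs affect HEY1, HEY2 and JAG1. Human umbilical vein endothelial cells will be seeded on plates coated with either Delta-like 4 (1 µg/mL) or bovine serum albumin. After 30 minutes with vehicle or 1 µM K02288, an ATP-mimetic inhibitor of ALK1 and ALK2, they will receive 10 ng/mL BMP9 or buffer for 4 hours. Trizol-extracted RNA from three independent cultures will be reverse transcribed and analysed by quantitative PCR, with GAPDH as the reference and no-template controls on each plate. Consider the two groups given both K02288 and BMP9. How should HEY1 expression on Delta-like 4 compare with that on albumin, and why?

I start with what each input does. Immobilised Delta-like 4 triggers Notch cleavage, and the released intracellular domain activates HEY1 through RBPJ. BMP9 induces HEY1 through ALK1 and SMAD1/5, and the two routes can cooperate.

What else might K02288 do? As an ATP mimetic it can inhibit related kinases, but Notch activation depends on ADAM proteases and gamma-secretase, so I see no likely direct block. It will also suppress BMP signalling from any serum in the medium, which could trim the Notch response. Erasing that response would require near-total dependence on SMADs, which is unlikely with a direct Notch target on immobilised ligand. Conversely, 1 µM is well above its low-nanomolar biochemical potency, so even with cellular ATP competing, residual ALK1 activity should be too small to saturate HEY1.

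Are the surfaces otherwise equivalent? Albumin is poorly adhesive, and altered spreading could change Notch signalling between neighbours. However, both coatings can acquire serum and secreted matrix proteins, and that background should be modest beside a ligand-coated surface. The vehicle is shared by both groups, and I would not expect GAPDH to shift enough to conceal the induction.

I expect HEY1 to be higher on Delta-like 4, probably by a few fold as a rough estimate. K02288 removes most of the BMP9 contribution and its synergy with Notch, leaving albumin cultures near or below baseline and Delta-like 4 cultures near, or somewhat below, the level produced by that ligand alone.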